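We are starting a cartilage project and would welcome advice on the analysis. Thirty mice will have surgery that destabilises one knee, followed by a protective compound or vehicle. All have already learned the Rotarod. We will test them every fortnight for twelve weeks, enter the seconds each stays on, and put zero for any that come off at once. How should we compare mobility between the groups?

Change the score sheet before you begin. Some trained mice may not try, and giving them zero adds variance and can dilute the compound's effect. Removing all zeros would instead hide the most disabled mice.

Define an attempt now as a forepaw grasp with effort to stay on, since the forelimbs are unaffected. A blinded operator should mark attempt or no attempt on every filmed trial, and only then note the time. Trying without managing to stay up earns 0 s. After a jump or passive release, rest the mouse and retry twice at most, checking for pain, illness and cage-lid grip. If it never tries, enter refusal and no time.

Commit to comparing session means of attempted trials in a repeated-measures model, with wholly refused sessions missing. Show refusals by group and week. A sore knee could well cause refusal, so repeat the comparison with refusals as zeros and report any change in conclusion.

The grasp rule has not been validated, so check it with a second blinded rater.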